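To learn whether a transferred gene protects a plant against a virus, growers score symptoms. The gene may greatly reduce yellowing while leaves go on curling, and a combined severity score then undersells it. Scoring each symptom separately reveals the protection.

Viability counts on thawed cartilage microtissues have a similar weakness. A direct transfer to serum-free medium can kill the surface cells, probably through an abrupt drop in protein, yet the living interior keeps the percentage high. Both summaries bury a large change under something that stayed the same.

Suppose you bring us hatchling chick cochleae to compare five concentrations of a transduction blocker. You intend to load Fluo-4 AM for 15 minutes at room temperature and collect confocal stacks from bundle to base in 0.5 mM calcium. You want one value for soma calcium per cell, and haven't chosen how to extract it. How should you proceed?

Reducing a cell to one value can merge regions that respond with regions that don't, which shrinks every effect. Here the cytosol dims, as the yellowing fades, while bright spots beneath the cuticular plate persist like the curling. Include them and even complete block will look partial.

Those spots are apparently dye held in organelles, and short loading at room temperature doesn't eliminate them. We therefore ask you to measure the lower half of the soma. Reslice along the cell's long axis and plot intensity profiles for several control and treated cells. Start your box halfway down, or lower if spots reach further, and end it just inside the basal pole. Apply one rule at every concentration and divide by matched controls. For scale, breaking tip links roughly halves this signal.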